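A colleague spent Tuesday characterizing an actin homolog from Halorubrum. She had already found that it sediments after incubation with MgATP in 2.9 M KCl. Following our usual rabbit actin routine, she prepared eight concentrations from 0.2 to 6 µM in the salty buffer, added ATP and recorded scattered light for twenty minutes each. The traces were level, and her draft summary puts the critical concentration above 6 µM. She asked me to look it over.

The draft mistakes a failure to detect polymer for a failure to form it. In molar KCl, an actin of this kind can assemble well enough to pellet while remaining invisible by scattering. Longer recordings alone may change nothing.

The most useful change is to add a crowder. She should repeat the 6 µM sample using 3 mM MgATP, with and without 17.6% PEG 8000, alongside ADP and no-protein controls. This recipe is supported by only one homolog, so she should vary PEG until ATP stands out while ADP remains near baseline. She should also check final salt and inspect for KCl crystals, which scatter too.

She can then rebuild the series, placing several points below the onset of pelleting. After three hours at 37 °C, she should collect 90° readings at 315 nm and verify later that they are stable. Subtracting PEG blanks and fitting I = b + m·max(0, C − Cc) against total protein C gives an apparent critical concentration, Cc. To check for a crowding shift, she should compare it with the x-intercept of pelleted versus total protein without PEG.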